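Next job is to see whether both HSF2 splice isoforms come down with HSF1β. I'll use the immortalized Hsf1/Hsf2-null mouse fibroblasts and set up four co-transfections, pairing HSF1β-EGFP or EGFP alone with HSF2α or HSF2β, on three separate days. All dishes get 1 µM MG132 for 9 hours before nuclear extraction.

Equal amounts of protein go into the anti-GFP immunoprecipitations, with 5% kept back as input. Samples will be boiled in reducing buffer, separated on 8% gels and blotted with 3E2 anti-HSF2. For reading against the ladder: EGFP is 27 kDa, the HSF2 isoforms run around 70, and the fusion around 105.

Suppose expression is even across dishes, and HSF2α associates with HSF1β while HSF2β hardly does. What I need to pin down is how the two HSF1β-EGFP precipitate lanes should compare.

Let's follow what else our reagents could do. MG132 stabilises HSF2 and activates heat shock factors, so it could alter how much of each isoform reaches the nuclear extract. To erase or reverse the contrast, though, it would have to enrich HSF2β many times over. Expression is even, treatment is shared, and our nuclear inputs would show such an imbalance.

Next, the beads or EGFP could retain HSF2 directly, particularly if proteasome inhibition makes it aggregate. That background would need to rival the real signal, which is unlikely in a cleared extract after washing, and the EGFP-only lanes measure it for each isoform.

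Finally, boiling in reducing buffer releases antibody chains, which our secondary might detect. These run near 50 and 25 kDa, well below HSF2 on an 8% gel. The same step dissociates the complexes, so HSF2 runs at its own size, and anti-HSF2 should not detect the 105 kDa fusion.

We should therefore see a clear band around 70 kDa in the HSF1β-EGFP plus HSF2α precipitate, and a faint or absent one, marginally lower, with HSF2β. Both isoforms should appear comparably in the inputs, with the EGFP-only precipitates essentially blank.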